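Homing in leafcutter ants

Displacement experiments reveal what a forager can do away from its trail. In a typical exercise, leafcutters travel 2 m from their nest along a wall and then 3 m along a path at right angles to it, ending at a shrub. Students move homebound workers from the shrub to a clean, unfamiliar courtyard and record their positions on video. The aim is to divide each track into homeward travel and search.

Labelling everything beyond the first sharp turn as search could erase the part of the track that corresponds to the wall. Ants displaced from an angled trail can adopt its next bearing without chemical marks or familiar landmarks. This has been established in only one seed-harvesting species, so it must be tested in leafcutters.

Continue filming well past the turn. Begin a new segment whenever direction changes by over 60° for at least 20 cm, and measure its heading from that point. Assess the second segments with the Rayleigh statistic, Z = nr², in which n counts ants and r is their mean resultant length.

If they share a direction, compare its 95% confidence interval with the inbound bearing along the wall and the directions to the fictive nest and release point. Agreement with the wall supports retracing, even if the ants walked only half of the 3 m leg. Expect such turns at around 40–80% of its length.

Repeat for later segments. Dispersed headings are consistent with search, provided the sample is large enough to reveal a direction.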